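A high dengue estimate from a diagnostic algorithm is easily taken to mean that a clinic has many cases. Yet some algorithms assume that blood counts among the infected, and among the uninfected, are alike everywhere. They probably translate unrelated local differences into prevalence.

Protein scientists meet a similar trap in magnetic resonance. Told that signals from free and bound protein fade equally fast, when the bound signal fades faster, their software underestimates how much is bound. In each case, the number allowed to move pays for an assumption that cannot.

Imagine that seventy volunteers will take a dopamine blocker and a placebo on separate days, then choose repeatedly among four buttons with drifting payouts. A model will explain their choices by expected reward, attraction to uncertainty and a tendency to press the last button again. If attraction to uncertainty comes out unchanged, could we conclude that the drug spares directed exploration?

The immovable assumption is now that only the last press invites repetition. Attraction to uncertainty, like prevalence or binding, is left to pay. People also repeat older presses, and since recently pressed buttons are familiar, habit passes for caution. A drug that weakened both habit and exploration could therefore appear to leave exploration alone. Direct evidence of such masking is limited, but the conclusion would be premature.

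The remedy is to give each button a fading record of every past press. Let the drug change both how strongly that record pulls and how quickly it updates, then estimate exploration again. Try measuring uncertainty, too, by counting the different buttons pressed since this one was last used. That can rival or beat the customary Kalman filter's uncertainty. Compare the versions on held-out data, and report the drug effect under each.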